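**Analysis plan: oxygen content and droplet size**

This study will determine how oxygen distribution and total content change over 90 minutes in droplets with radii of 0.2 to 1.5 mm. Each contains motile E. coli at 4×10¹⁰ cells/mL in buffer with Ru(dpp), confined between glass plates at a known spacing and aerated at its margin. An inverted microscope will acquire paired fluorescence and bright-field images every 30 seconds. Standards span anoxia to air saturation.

The conventional analysis converts every pixel after correcting for cell density with well-mixed standards. It fails once the centre becomes anoxic, because cells there cease swimming and deposit on the lower plate. The deposit attenuates fluorescence, producing a false oxygen signal. Mixed standards do not reproduce it, and depth-averaged transmission may not correct it. Our main safeguard will therefore be to locate this region independently of the dye.

1. We will estimate the penetration length, L = √(D·c_sat/(k·n)), where D is oxygen diffusivity, c_sat is saturation concentration, n is cell density and k is about 4×10⁴ molecules per cell per second. This gives a little over 400 µm, so cores are expected at larger radii.

2. We will delineate the dense core in every bright-field frame and verify immotility at high magnification. No outline will be reused, as cores may develop within minutes and recede over about an hour.

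3. Core pixels will be masked and reported as inferred anoxic. Droplets lacking a core will be converted in full.

4. Background-corrected intensity in the motile shell will be averaged by distance from the margin. The dense interfacial band will be flagged for possible scattering.

5. We will calculate F = I/I_air and then c/c_sat = (F₀/F − 1)/(F₀ − 1), with F₀ taken from the anoxic standard. An empirical curve will replace this if the standards depart from linear Stern–Volmer behaviour.

6. Total oxygen will be integrated over the shell volume only.

7. We will check that the initial shell width is near L and that oxygen approaches zero at the core. An inward rise will prompt inspection of the mask. The margin will not be fixed at saturation, since interfacial transfer may be slow.

Core anoxia rests on the shell profile, motility loss and transport modelling. The optical bias is unquantified, and direct confirmation would require a less scattering-sensitive readout, such as lifetime imaging.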